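Why would software see a whole network inside one blood vessel? A tracer trained on photographs of eyes and chick membranes can do this with fluorescent skin images, possibly because the widths and textures are new to it. Branch counts soar. Like many predictors, it recasts unfamiliar material in the image of its training set.

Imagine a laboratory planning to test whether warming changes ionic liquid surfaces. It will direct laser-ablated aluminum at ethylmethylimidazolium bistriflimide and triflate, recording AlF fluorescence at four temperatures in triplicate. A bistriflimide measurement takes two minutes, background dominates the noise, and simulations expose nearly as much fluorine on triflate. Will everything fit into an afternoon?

The timetable depends on one material standing in for another, which hides any difference that the model leaves out. Bistriflimide is the training set here, and triflate the unfamiliar image. The predicted signal will be far too large, and a real temperature effect could vanish into the scatter.

Similarly exposed fluorine can give more than tenfold different AlF yields in different anions. Triflate delivers only 7–10% of bistriflimide's signal, probably through competing chemistry, while tetrafluoroborate delivers about as much as bistriflimide from far less exposure. Schedules therefore need a measured response for each anion. With background noise, time grows as the inverse square of signal, so two minutes can become seven hours. Measure the ratio locally at about 42 J/cm², then book some 80 hours for triflate or test fewer temperatures.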